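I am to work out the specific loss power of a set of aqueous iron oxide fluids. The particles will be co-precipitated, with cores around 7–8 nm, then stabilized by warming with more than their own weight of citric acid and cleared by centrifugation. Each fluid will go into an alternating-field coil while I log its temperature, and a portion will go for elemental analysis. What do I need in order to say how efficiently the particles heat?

The standard calculation divides heating power by a mass derived from total iron, and its weakness is that it treats all iron as a heater. In small co-precipitated particles prepared this way, often about half the iron in the final fluid isn't in magnetic particles. That portion adds to my denominator while giving almost no heat, so the particles could look half as good as they are. The share also varies widely between formulations, which rules out simply doubling every answer.

I need a magnetic mass for each fluid, sampled after centrifugation. First I'll pipette a known volume into a magnetometer holder, freeze it at 250 K and record moment against field up to 5.5 T. Next I'll take away the diamagnetic contribution of the water. Then I'll fit a line to the linear high-field data and read its value at zero field. Paramagnetic iron contributes to the slope, so this intercept, the spontaneous moment m₀, leaves it out.

The concentration of magnetic oxide follows from c = m₀/(σ × aliquot volume), where σ is the magnetization per unit mass of the cores. At my core size, 50 A·m² per kilogram of oxide is a working figure. The final answer rises in proportion to whatever σ I assume, so that number belongs in the report.

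From the coil run, heat capacity times the background-corrected initial warming rate gives me watts. Specific loss power is those watts divided by (c × heated volume).

The elemental analysis still has a use. About 70% of c is iron, and I'll set that against the assayed total. Then I'll repeat the comparison with the lowest plausible σ, which gives the most generous magnetic mass. A gap that remains means the denominator really matters.

Without magnetometer access I would quote the conventional figures as lower bounds. I'll request the instrument time now and reserve an aliquot of every finished fluid.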